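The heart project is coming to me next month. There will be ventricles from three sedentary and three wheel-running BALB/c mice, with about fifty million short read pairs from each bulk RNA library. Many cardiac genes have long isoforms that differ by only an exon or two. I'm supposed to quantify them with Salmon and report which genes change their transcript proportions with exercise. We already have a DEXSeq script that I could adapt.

Isoforms that differ by an exon or two share most of their reads, so their estimated counts will be noisier than ordinary counts. Given those raw estimates, our DEXSeq script risks too many false genes.

I'll ask Salmon for 100 Gibbs resamples, load them with catchSalmon, and divide each transcript's counts by its Overdispersion value before filtering and normalizing. My main test will be edgeR's glmQLFit followed by diffSplice. On simulated mouse data, that combination gives the best ranking with a controlled false discovery rate (FDR), although the credit due to division alone remains uncertain.

The old script can take the divided counts, which control its gene-level FDR, but I'll ignore its overly liberal transcript tests. DRIMSeq is barely improved, so it's out. Division makes satuRn rank worse, and even on raw counts its empirical P-values would find little with three mice per group.

Results aren't consistent across labs. I'll therefore simulate several three-versus-three read sets with our annotation and variability, planting switches among unchanged genes, and compare both inputs. I'll report edgeR on divided counts unless that shows excessive FDR or a clearly stronger valid alternative.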